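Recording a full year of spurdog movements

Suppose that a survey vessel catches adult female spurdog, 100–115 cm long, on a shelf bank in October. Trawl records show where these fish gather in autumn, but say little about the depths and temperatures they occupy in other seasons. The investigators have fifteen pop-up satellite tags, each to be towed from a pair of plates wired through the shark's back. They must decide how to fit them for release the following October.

The decisive choice is the tissue that holds the leading wire, which should be the cartilage at the base of the first dorsal spine. The muscle farther aft looks more convenient, but it is thin, and wires gradually work through it. An attachment there may serve for six months and then fall away within weeks.

Because there is no established insertion depth, begin by dissecting a specimen of similar length. On the live animal, position two plastic plates (about 45 × 10 × 2 mm, on 3 mm silicone pads) with their leading holes over the spine's base. Drive a hollow needle crosswise through the cartilage, recognisable by its firmness, missing the hard spine and the backbone beneath. Insert a parallel needle through muscle at the rear holes, thread 0.8 mm stainless steel wire and fasten the plates. A loop of 1 mm braided nylon should let the tag just clear the fin.

Year-long retention is achievable, although the evidence is sparse and confined to pregnant females. Investigators should therefore examine any recaptured fish for displaced wires.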